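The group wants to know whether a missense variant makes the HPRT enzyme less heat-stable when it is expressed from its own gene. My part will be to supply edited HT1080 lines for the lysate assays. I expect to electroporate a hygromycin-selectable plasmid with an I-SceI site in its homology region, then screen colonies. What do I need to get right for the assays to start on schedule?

Ordinarily I'd linearize the plasmid first, but that could leave us with no variant enzyme to heat. In this system, pre-cutting loses about two thirds of the resistant colonies relative to cutting in the cell, and few if any are targeted. Even a targeted clone often lacks an edit near the break, so I'll set the site 0.5 to 1.2 kb from the variant. Each 0.8 mL cuvette will get 10 micrograms of donor, still circular, and 12.6 to 13.3 micrograms of plasmid expressing nuclear-localized I-SceI.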